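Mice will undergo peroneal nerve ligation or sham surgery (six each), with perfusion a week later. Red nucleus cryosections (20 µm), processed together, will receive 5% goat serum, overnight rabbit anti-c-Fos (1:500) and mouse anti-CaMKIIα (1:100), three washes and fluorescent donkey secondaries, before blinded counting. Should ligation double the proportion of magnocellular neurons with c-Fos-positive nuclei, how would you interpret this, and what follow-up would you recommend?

A red nucleus neuron experiences this injury indirectly. Its axon ends centrally and is untouched by the ligature, but its sensory and cerebellar inputs change as the mouse moves on a weak, possibly painful limb. Because c-Fos protein peaks roughly one to two hours after activation and fades over several more, the surgical burst will be long gone by day seven. Staining will mainly reflect recent or continuing drive.

The final hours therefore matter. Transport and handling could induce c-Fos, but shams share that experience, and the few minutes between terminal anaesthesia and fixation are too short for much new protein to appear. Handling would need to affect ligated mice much more strongly to create a doubling, which is unlikely with prompt perfusion from the home cage. Altered walking is a more credible contributor, since these neurons participate in limb control. It would be a real consequence of the injury, but would prevent equating c-Fos with pain.

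After fixation, the anti-mouse secondary could bind endogenous IgG and blur the CaMKIIα signal. Perfusion removes most of that IgG, and a distant nerve ligation should leave the midbrain barrier largely intact. Such background would also not create nuclear staining in the rabbit channel. Goat serum is compatible with these donkey secondaries, as neither targets goat IgG.

A doubling would reasonably indicate increased recruitment of magnocellular red nucleus neurons a week after nerve injury, without establishing whether they promote pain, suppress it or support motor compensation. Follow-up should compare the two sides, expecting a larger effect contralateral to the ligation, and relate counts to gait and mechanical sensitivity. Retrograde tracing would confirm rubrospinal identity. Chemogenetic inhibition of these neurons would then test their role, with motor testing alongside so that impaired paw withdrawal is not mistaken for analgesia.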